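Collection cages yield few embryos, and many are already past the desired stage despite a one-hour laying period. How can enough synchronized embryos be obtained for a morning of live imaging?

The older embryos most likely come from females holding fertilized eggs, which they do when poorly fed, disturbed or short of fresh laying surface. Better conditions and a pre-lay usually fix both problems.

1. Set up two or three small cages, each with roughly 100 to 200 flies aged 3 to 7 days, at about two females per male.
2. Let them settle for two days at 25 °C and about 60% humidity, changing yeasted juice plates twice daily.
3. On the morning, discard two successive 30 to 60 minute collections to clear retained eggs.
4. Collect every 30 to 60 minutes on prewarmed, surface-dry plates with a dab of fresh yeast paste. Swap gently and leave the cages somewhere quiet.
5. For gastrulation, age plates about two hours after removal, then select cellularizing embryos under halocarbon oil in transmitted light. Look for a clear rim with an advancing membrane front. Gastrulation begins about three hours after laying at 25 °C.

Picking by appearance gives tighter synchrony than timing alone. To stagger the supply, hold some plates at 18 °C, where development takes about twice as long.

If mornings remain poor, shift the incubator's light cycle several days ahead so that dusk, when laying peaks, falls at collection time. Weak marker stocks may simply need more cages.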